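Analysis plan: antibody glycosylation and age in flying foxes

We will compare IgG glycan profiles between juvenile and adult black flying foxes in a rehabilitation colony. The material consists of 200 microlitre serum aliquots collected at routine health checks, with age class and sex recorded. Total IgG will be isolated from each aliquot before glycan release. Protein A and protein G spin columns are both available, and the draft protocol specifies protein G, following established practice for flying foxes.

We will use protein G as drafted. Established serum practice can mislead when it is applied to a recombinant antibody, whose single subclass may bind differently from the circulating mixture. Recombinant black flying fox IgG1, for example, also purifies on protein A. Our target, however, is total IgG from serum, which is exactly the material for which protein G is better supported. No Fc alignment or resin comparison is needed.

Each aliquot will be clarified, diluted in binding buffer and loaded below column capacity. After washing, IgG will be eluted at pH 2.7, neutralised at once and exchanged into PBS. Juvenile and adult samples will be distributed across processing batches and handled identically.

We will check eluates on reducing gels for heavy and light chains near 50 and 25 kDa, retaining flow-through until these checks are complete. Equal masses of IgG will then enter glycan release. Relative glycan abundances will be compared between age classes, accounting for sex and batch, and reported as profiles of protein G-purified serum IgG.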